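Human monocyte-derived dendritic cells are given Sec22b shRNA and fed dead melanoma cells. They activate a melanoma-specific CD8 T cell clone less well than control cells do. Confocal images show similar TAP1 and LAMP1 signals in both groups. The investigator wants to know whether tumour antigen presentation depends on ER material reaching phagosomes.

1. What could these images miss?

Storage endosomes containing insulin-regulated aminopeptidase (IRAP) and syntaxin 6 could be nearly absent. IRAP loss itself hastens phagosome maturation and reduces cross-presentation.

2. What should be measured first?

Co-stain both markers with Sec22b, image the groups identically without saturation, and plot their mean intensities against Sec22b per cell. If they decline together, ER delivery is only one candidate explanation.

3. Can depletion be assumed here?

No. The evidence involves one hairpin in mouse cells, so check these human cells and verify any loss by rescue.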